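A cell biologist naturally assumes that an antibody against a kinase's target motif detects only sites that fit it fully. But partial matches bind too, so mutating the single perfect site can leave the band on the blot. Admitting only textbook examples undercounts the real ones.

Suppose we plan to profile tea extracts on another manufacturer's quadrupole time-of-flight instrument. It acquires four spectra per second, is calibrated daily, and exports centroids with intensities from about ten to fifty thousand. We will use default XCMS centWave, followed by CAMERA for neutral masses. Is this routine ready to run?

Ask where this routine sets a fixed definition of a real case, because the less striking cases will be lost there. Our full motif is centWave's demand for three scans at intensity 100, and our partial matches are weak adducts and fragments. These files extend well below 100, and CAMERA cannot get a mass from one ion, so I suspect missing masses.

On centroided TripleTOF data, the default prefilter can reject most such ions while protonated peaks come through looking normal. Intensity scales differ, so our instrument needs its own test. Process one extract with `prefilter = c(0, 0)` and again with `c(3, 100)`, grouping by retention time without strict shape matching. Follow known tea compounds, both strong and faint. If the default loses companions that you can see co-eluting in the raw data, leave the prefilter off.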